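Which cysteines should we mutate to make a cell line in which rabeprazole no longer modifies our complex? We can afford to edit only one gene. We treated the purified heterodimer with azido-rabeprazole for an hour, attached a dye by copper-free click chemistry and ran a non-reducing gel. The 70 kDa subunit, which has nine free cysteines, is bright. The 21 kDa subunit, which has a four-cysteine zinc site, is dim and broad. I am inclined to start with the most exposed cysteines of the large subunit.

Confirm the subunit before ordering any editing reagents. Rabeprazole-type probes can react at a zinc site and then move, because the resulting disulfide exchanges with free thiols. Your bright subunit may simply have collected label from the dim one. Blocking thiols at the end would be too late, so repeat the assignment with N-ethylmaleimide (NEM) in the reaction from the outset. It alkylates free cysteines, whereas zinc ligands are mostly spared and still take up probe.

1. Exchange the complex into 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator, and adjust it to 0.2 mg/mL.
2. Add fresh NEM and the azide probe together. Use 2 µM final probe, with parallel tubes at 0, 1, 10 and 50 mM NEM.
3. Allow only 10 minutes at room temperature. Go straight into the copper-free click reaction and then a non-reducing gel.
4. Select the lowest NEM concentration that gives crisp, selective labelling, since zinc protection is incomplete. Support for this approach is narrow and qualitative, so this series is your check that it works on your protein.
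5. Verify that the signal is absent with the non-activatable thioether probe and after reduction of a labelled sample. The NEM tubes are not negative controls, and EDTA alone is a poor one.
6. If the small subunit now holds the label, mutate its zinc ligands individually in recombinant protein and repeat the assay. Test several, because one ligand may be dispensable.
7. Choose a mutant that loses labelling, and check its folding and assembly before editing cells, since zinc ligands often hold a domain together.

If NEM instead removes all labelling, the target could be a free cysteine or an easily alkylated zinc site, and this assay cannot settle the choice. When you later test live cells, give them the probe first and add NEM before lysis.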